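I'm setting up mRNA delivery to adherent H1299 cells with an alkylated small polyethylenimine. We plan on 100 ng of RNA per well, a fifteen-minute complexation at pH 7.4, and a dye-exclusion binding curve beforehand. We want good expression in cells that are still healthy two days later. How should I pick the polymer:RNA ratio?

You're setting one quantity that has two jobs: holding the cargo and keeping the particles apart. A binding curve reports only the first. If the second goes undone, clumps form and probably sediment onto the cells, increasing both delivery and damage.

Here, choosing the least polymer that binds everything could give you the strongest expression and the sickest cells. Low ratios can aggregate even with nearly all the RNA encapsulated and a zeta potential over +40 mV.

Find where binding levels off, then try two, four and eight times that ratio, always with 100 ng of RNA. Size each after fifteen minutes, preferably also in medium, before assuming that any is gentle. Remake micron-sized preparations at pH 5.4 without changing their composition, and include buffer-only and polymer-only wells. If size drops and survival improves, aggregation is implicated. For routine use, try a higher ratio first, since acidic mixing can cost activity.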